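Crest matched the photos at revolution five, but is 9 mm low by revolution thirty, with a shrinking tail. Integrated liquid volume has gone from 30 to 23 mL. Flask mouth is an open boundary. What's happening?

Your simulation is losing liquid, and that is very probably why the crest is falling and the tail is shrinking. By revolution thirty you are modelling a 23 mL fill. Unless liquid visibly splashes to the neck, the likeliest route is that the thin wall film is being smeared into the air as small liquid fractions, which are then carried out through the open mouth.

To confirm it, log the liquid flux through every patch (alphaPhi in OpenFOAM, with the exact name depending on version) and compare its time integral with the missing 7 mL. Restarting for one or two revolutions should show whether the rates match. Plot the liquid fraction on a log scale down to about 1e-6 too, because the mist is invisible on a 0.5 contour. Make sure your volume integral covers all cells, without a threshold.

If it leaves through the mouth, close that with a wall, since the opening hardly matters to the liquid motion. Set a pressure reference in the air, which a closed incompressible domain needs. Closing it can leave the mist trapped inside, so also keep the interface sharp, with cAlpha at 1 and an interface Courant number below about 0.5, or switch to a geometric method such as isoAdvector if smearing persists.

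If the boundary fluxes do not explain the loss, the solver is failing to conserve volume. Tighten the final pressure tolerance to about 1e-8 with zero relative tolerance, use three pressure correctors, halve the time step, and turn off any clipping or snapping of the liquid fraction. Any flux through the glass means a wrong wall condition, and a moving mesh needs movingWallVelocity there.

Then rerun from 30 mL, aiming for less than 1% drift over thirty revolutions. Don't rely on the match at revolution five, as the flow may still have been spinning up. Compare with the photos once both volume and crest height have held steady for five revolutions.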